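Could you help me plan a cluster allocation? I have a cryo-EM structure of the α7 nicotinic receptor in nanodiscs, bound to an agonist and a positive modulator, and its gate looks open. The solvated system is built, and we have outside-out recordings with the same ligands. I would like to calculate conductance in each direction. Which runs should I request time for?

Your essential request is four 1 µs runs with a free backbone and no field. Ions may reach the gate mainly through windows between extracellular subunits, and these can be too tight in the deposited model. Holding that model fixed could produce artificial rectification, with inward current several times too small.

Lead in with 5 ns of backbone restraint at 5 kcal/mol/Å², a 20 ns taper and 25 ns free. Tether the agonist at about 0.25 kcal/mol/Å². During the long runs, wait for domain RMSDs, pore water and opening sizes to level off. Then commit to two or more frames with wet pores and representative windows before calculating any currents. Collapsed pores are unusable.

For each frame, plus a deposited-model control, budget at least three 150 ns runs at each of 0, ±100 and ±250 mV. Hold each backbone to its own starting coordinates at 5 kcal/mol/Å², and set E = V/Lz, where Lz is box height. Divide transferred charge by time, and fit each polarity separately.

This remedy has limited testing and outward conductance can overshoot, so compare both slopes and their ratio with your patches.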